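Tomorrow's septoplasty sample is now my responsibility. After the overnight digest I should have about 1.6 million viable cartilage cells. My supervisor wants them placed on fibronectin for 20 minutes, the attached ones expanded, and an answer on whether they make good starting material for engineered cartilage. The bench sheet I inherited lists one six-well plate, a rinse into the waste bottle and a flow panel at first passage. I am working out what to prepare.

Above all, I must set aside unsorted cells before plating and save everything that rinses off. Without those two controls, the attached culture will look impressive whether or not selection achieved anything. Septal cells become mostly CD44 and CD90 positive simply through culture, and the three populations generally expand at similar rates.

One plate will also be too small. Around half the digest may stick, many times what joint cartilage figures or progenitor markers suggest. If I plate 1.2 million, then 0.55 × 1.2 million gives 660,000 cells, or 840,000 at 70%. At 5,000 cells/cm², that is 132–168 cm², so I will have three T75s ready, plus control flasks.

My deciding readout will be matrix after 21 days in alginate, where attached cells have no known edge over unsorted ones. I will also test all three, at matching passage, for collagens I and II and for bone, fat and cartilage formation, because collagen expression and unattached cells' potency remain unsettled.

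Laboratories disagree and the evidence is limited, so I will count attachment myself and repeat with further donors.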